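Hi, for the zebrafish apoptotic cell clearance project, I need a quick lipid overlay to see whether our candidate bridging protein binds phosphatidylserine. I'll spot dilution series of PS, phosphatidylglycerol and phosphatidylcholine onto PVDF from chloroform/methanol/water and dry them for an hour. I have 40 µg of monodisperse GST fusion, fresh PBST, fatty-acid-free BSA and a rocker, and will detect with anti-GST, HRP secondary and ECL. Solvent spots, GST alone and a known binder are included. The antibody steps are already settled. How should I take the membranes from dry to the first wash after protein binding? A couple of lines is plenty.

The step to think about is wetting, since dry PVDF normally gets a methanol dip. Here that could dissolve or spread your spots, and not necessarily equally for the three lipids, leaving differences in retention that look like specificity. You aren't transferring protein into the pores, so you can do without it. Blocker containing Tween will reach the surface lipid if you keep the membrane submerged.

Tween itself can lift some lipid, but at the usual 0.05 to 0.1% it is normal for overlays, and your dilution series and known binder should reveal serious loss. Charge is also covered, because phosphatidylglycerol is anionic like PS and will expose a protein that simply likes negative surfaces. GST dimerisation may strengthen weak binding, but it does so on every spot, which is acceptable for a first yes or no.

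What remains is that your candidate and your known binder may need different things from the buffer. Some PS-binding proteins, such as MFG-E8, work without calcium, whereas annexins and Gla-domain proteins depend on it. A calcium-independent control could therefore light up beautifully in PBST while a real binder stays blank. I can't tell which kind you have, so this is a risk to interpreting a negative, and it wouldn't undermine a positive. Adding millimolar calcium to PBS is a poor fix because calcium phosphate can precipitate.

A false negative could also come from the order of additions, because a separate block lets BSA reach the spots before your protein does. Does that matter? First principles don't say, but it has been found experimentally that blocking first can leave PS faint or blank, and that blocking during binding improves detection with little change in background. The evidence covers few proteins and the cause is uncertain, but combining the steps costs you nothing.

Mix the fusion at 1–2 µg/ml into fresh 3% BSA in PBST, and lay the dry membranes straight in, without methanol or prior blocking. Rock for 1.5 hours at room temperature, with the control proteins handled identically in their own trays, then begin the first ten-minute PBST wash.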